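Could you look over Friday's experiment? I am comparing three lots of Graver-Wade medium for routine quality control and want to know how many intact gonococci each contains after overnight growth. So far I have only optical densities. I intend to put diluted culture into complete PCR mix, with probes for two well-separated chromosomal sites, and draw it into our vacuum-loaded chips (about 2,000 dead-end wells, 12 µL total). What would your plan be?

The change that matters most is to keep the culture out of the mix tube. Those reagents can lyse gonococci, letting DNA fragments separate before partitioning, so a good lot could look poor. Speed only trims the exposure. Trap the cells first, and their targets stay together even if they burst.

1. Dilute each culture in fresh medium to roughly 100 colony-forming units per microliter.
2. Draw 2.5 µL into the empty chip.
3. Follow with 8 µL of cell-free reaction mix made with 5 µL of 2x master mix.
4. Apply oil at once, and cycle after 10 minutes at 95°C.
5. Divide the double-negative fraction by the product of the two targets' negative fractions. The natural logarithm of that ratio is cells per well. Multiply by well count and dilution, and divide by the suspension volume in those wells.

Plate dilutions too, and test supernatant spun at 1,000 × g for 15 minutes. More single positives in the suspension than in its supernatant suggest handling damage. Include one rapidly premixed chip, since the size of its bias remains unsettled.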